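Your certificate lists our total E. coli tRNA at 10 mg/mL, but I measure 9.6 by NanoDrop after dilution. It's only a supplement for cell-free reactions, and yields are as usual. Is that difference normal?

Yes, that's normal. A reading of 9.6 mg/mL is only 4% below the certificate value, which is within the combined error of making a dilution and reading it on a different instrument. With your cell-free yields unchanged, keep treating the stock as 10 mg/mL and add your usual volume.

Any of these could account for the gap:

- Pipetting 1 or 2 µL of concentrated stock can easily introduce an error of a few percent.
- NanoDrop readings commonly differ by a few percent between instruments, and a slightly mismatched blank adds to that.
- The absorbance of tRNA depends on the diluent, because pH, salt and magnesium affect it. Folded tRNA in buffer generally reads a little lower than the same amount in water.
- The RNA setting assumes 40 µg/mL per A260 unit, whereas the certificate value may be based on a different factor or on weight.

The effect on your reactions is negligible. For example, a nominal final concentration of 0.17 mg/mL would become about 0.163 mg/mL, a change you would be very unlikely to detect against ordinary variation between reactions. If you use a crude extract, it also supplies some tRNA of its own.

There's no need to measure this tube again. If you want to compare lots in future, thaw and mix the stock fully, dilute 10 µL into 190 µL, and blank with the same diluent. That should read around 500 ng/µL on the RNA setting. Use the same diluent each time so that the numbers are comparable.

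Absorbance says little about whether tRNA is intact or active, so your usual positive control reaction is the more useful routine check. Storing the stock in small, RNase-free aliquots at the recommended temperature will help keep it performing as it does now.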